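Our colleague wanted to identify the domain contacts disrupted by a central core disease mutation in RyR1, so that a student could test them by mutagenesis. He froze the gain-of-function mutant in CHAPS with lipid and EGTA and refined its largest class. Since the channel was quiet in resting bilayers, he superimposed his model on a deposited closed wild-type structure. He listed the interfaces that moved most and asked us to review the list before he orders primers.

Most people would begin with this superposition, assuming that two agonist-free structures are both closed. However, CHAPS with lipid can act as an activator. A sensitized mutant may be mostly open under conditions that leave wild type closed, so his list could largely describe ordinary gating movements.

He should hold the order and first inspect the inner helices and gate radius. The cytosolic shell alone cannot establish the state. Next, he should record both proteins in bilayers with 2 mM ATP at 40 nM free calcium, which exposes differences hidden at rest. A much stronger mutant response would make an open majority plausible.

He also needs his own wild type, with identical detergent, buffer, support and processing. Class fractions should be read only against that control, checking that their order follows stimulated activity.

The contacts should then be chosen by comparing closed with closed and open with open. Calcium-free calmodulin, added to both samples, may supply the missing states. This behavior is not established for every mutation, so his own pore measurements must settle whether it applies.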